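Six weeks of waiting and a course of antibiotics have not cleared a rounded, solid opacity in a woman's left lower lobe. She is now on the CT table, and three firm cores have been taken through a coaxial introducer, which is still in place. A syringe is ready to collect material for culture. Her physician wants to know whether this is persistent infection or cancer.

Calling this benign from cores alone could overlook cancer. Cores cut narrow tracks, whereas suction collects loose cells, so their failures only partly overlap. Thus, combined misses = core misses × the fraction of those that aspiration also misses. Culturing everything makes that fraction one. A cell block, though weaker alone, may make it about half.

Before withdrawing, aspirate through the introducer with a 10 mL syringe. Keep microbiology's share unfixed, and put the rest in formalin for the block. Count malignancy in either specimen. Evidence is limited, so track block-only cancers locally.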